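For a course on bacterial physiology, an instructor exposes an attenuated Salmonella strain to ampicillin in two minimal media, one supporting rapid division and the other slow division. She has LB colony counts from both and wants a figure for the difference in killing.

Colonies equal survivors multiplied by their chance of recovering on agar. That chance can collapse for damaged, rapidly grown cells alone, inflating the difference. Its size in this strain needs checking.

Instead, dilute washed cells tenfold to extinction, in triplicate, in their own antibiotic-free medium. Cells scatter randomly, so a well receiving sample volume v eventually grows with probability 1 − exp(−λv). With p of n wells positive per dilution, maximizing the likelihood gives Σ[pv/(1 − exp(−λv))] = Σnv. Solve for λ, the most probable concentration, and divide by its pretreatment value. Check plates against λ separately for each medium.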